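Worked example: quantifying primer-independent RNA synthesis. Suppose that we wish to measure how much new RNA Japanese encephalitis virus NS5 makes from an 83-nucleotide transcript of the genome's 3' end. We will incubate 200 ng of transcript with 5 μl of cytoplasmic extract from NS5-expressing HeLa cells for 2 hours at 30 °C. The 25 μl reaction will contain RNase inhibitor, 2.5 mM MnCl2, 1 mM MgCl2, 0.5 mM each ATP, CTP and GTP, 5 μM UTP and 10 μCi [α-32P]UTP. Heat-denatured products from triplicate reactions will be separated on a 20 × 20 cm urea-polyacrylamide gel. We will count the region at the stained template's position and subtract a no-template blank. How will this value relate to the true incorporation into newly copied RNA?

The value will probably overestimate incorporation into newly copied RNA, and it could be substantial even if NS5 copies nothing.

The difficulty is that the input RNA can itself become radioactive. HeLa cytoplasm contains terminal uridylyltransferases, which add UMP to free RNA 3' ends. We are supplying their preferred nucleotide as the label, along with manganese, which tends to promote such additions. A template carrying a few extra residues will run in the same counted region as an 83-nucleotide copy. The no-template blank cannot correct for this, because omitting the transcript removes both tailing and copying.

The amounts make this a serious concern. Our 200 ng of transcript supplies roughly 7 pmol of ends. If a full copy contains about 20 uridines, adding one U to just 1% of those ends gives as much signal as copying 0.05% of the templates. Initiation without a primer is inefficient, so tailing could rival or exceed real synthesis, although its actual share must be measured.

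We should block the template's 3' hydroxyl, for example with a 3'-deoxy residue, and subtract the signal from a matched extract expressing catalytically inactive NS5 with that same template. A reaction containing UTP as the only added nucleotide will help reveal remaining tailing. Confirming that the product hybridizes to a plus-strand probe then establishes that we are counting a complementary copy.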